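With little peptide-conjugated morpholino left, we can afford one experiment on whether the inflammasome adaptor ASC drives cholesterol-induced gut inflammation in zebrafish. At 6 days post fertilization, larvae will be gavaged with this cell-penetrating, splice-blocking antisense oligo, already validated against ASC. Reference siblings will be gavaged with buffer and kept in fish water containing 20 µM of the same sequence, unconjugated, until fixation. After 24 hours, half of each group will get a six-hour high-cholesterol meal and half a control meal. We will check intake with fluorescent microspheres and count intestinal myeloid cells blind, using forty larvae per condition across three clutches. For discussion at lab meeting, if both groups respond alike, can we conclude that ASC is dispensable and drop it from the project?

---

A matching response would only be informative if one group had lost ASC and the other had kept it, so I need to know how much oligo reaches each gut. A larval gavage delivers about 5 nL, which at an assumed few hundred micromolar is roughly one picomole. The reference larvae sit in 20 µM for thirty hours, and by six days their mouths are open and they swallow water. If they take in 1 to 10 nL an hour, they ingest 0.6 to 6 picomoles. My drinking rate is a guess, but the two doses could easily be comparable.

Does lacking the peptide make that harmless? Bare morpholinos enter most cells poorly, but larval enterocytes, especially in the mid-intestine, avidly endocytose luminal contents. Morpholinos also resist nucleases, and the bath keeps replenishing them while the gavaged dose passes through. Splice blocking can work at around micromolar intracellular levels, so a modest fraction of the bath concentration might suffice. Endosomal escape is uncertain, but the reference larvae could lose ASC in the very epithelium that meets the cholesterol. Both groups would then respond equally weakly precisely because ASC matters.

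Sample size troubles me less. With forty larvae per condition, the standard error of the difference between the two diet effects is about 0.3 standard deviations, enough to detect the loss of a robust response. Gavage injury should largely cancel because everyone is gavaged, and the microspheres would expose any substantial difference in feeding.

I would not drop ASC on a matching result from this design, because knockdown in the reference group is a serious risk, although I cannot say it is certain. Run the experiment with the buffer-gavaged siblings in oligo-free water, and check ASC splicing by RT-PCR in dissected guts from both groups. Neither step needs much extra conjugate, if any. Equal, clear cholesterol responses despite strong knockdown in only the treated group would then justify lowering ASC's priority.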